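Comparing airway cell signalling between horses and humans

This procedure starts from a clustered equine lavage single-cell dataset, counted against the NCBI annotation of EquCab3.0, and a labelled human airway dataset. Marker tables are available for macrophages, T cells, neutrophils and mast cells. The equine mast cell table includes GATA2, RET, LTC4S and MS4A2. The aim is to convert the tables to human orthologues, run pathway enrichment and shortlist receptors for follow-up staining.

RET stands out in that mast cell table, because in this reference it may really be tryptase. Conversion by symbol would accept it without warning, inventing a kinase signal and making tryptase look specific to humans.

1. Confirm the cluster with MS4A2, FCER1A, LTC4S, HPGDS and GATA2, so that its identity is independent of the doubtful gene.
2. Order its markers by fold change and flag RET and any other surprises, because reviewing only unmapped genes misses valid but wrong symbols.
3. Retrieve each flagged protein from the reference used for counting, since releases differ. Around 275 residues suggests tryptase, while around 1,100 suggests real RET.
4. Align it with human tryptases. Require close homology and the histidine, aspartate and serine triad, because length alone proves little.
5. Check coexpression with MS4A2 and FCER1A to tie the signal to mast cells.
6. If these checks pass, correct the mapping before conversion or enrichment, and remove RET from the receptor shortlist. Record "tryptase (annotated as RET)", since this indirect evidence does not resolve TPSAB1 versus TPSB2.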